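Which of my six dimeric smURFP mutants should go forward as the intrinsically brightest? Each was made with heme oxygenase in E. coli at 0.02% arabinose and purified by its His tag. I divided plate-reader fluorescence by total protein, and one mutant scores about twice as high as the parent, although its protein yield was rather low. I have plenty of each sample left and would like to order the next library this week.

Hold the order until you have compared fluorescence per loaded chain. Dividing by total protein assumes equal biliverdin occupancy, yet strong induction can leave roughly four in five smURFP chains empty, probably through a shortage of pigment. A poorly expressed mutant could lead your ranking simply because more of its chains get filled. Since both sites of a dimer are usable, the distortion could be severalfold.

Obtain denaturing intact LC-MS data for every mutant and the parent, integrating over both the bare (apo) form and the holo form about 583 Da higher. Assuming comparable ionization, the deconvoluted signals give f = holo/(apo + holo). Divide each current score by its f. This requires covalently attached pigment, so investigate any fluorescent mutant that lacks a holo peak separately.

Then remake the parent and leading candidates with 0.002% arabinose, where most chains may be loaded, and repeat both measurements. Little is known about how consistently mutants respond, so check f every time. Build the library on the candidate whose advantage survives the correction.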